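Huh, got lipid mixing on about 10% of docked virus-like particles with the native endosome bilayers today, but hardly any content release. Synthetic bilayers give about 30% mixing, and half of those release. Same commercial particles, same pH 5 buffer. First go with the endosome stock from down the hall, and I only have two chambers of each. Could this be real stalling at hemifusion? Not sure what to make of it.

It could be, but I'd first suspect the endosome stock or the bilayer it formed. Dye transfer without content release fits hemifusion, but it also fits a poorly formed membrane, and you have only one unfamiliar prep.

Check the counts first. With 200 docked particles, you'd have 20 mixing events and expect about ten releases at the synthetic rate, so seeing none or one would be meaningful. With 50 docked particles, it would tell you little.

These are the possibilities, likeliest first.

- The bilayer may be patchy or covered in unruptured endosomes. Particles fusing with those can mix lipids while their contents stay trapped. Ask your neighbors about the stock's age, buffer and freezing history. Frozen endosomes can form bilayers that dock normally but fuse poorly, though freezing may not explain a selective loss of release. Check uniformity and photobleaching recovery. If either is poor, or the stock was frozen, try unfrozen material kept at 4 °C for under two weeks, with more helper liposomes if needed to promote rupture.

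- Release may be slow or hard to see. Native membranes can raise the background and change how dye escapes beneath the bilayer. Inspect the raw content traces and record two or three times longer at a lower frame rate, with a neutral pH control for bleaching and spontaneous dye transfer.

- The membrane may really restrict pore opening. Cholesterol, late endosomal lipids, receptor availability and IFITM proteins can all matter, so ask which cells and compartment the stock came from.

The particles and buffer are unlikely culprits, since both work on synthetic bilayers. Next time, do the photobleaching check first, because it takes only minutes. Then run the current stock, a fresh prep and the synthetic control side by side, aiming for 50 to 100 mixing events each. If fresh material restores release, the stock was the problem.

If the gap persists on fluid, even bilayers from two or three independent, unfrozen preps, stalling becomes credible. A brief pulse of about 0.5 mM chlorpromazine, which can convert hemifusion into full fusion, would then be a useful test. Include particles that haven't mixed lipids as a control for drug-induced leakage.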